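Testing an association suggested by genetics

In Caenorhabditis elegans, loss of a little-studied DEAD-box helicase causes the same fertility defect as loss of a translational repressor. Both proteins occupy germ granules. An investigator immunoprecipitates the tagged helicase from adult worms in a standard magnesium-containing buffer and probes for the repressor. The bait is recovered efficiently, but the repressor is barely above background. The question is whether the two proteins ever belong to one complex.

Reporting that the proteins do not associate would overlook possible release during ATP turnover in the extract. A second negative result with a motif II glutamate-to-glutamine mutant would settle little. Although this change traps Vasa complexes, it can impair partner binding in other helicases without abolishing RNA clamping.

Retain the full-length wild-type bait and divide the worms before lysis. Extract one portion with 1 mM EDTA in place of magnesium, omitting ATP, to suppress hydrolysis. Extract the second with 5 mM magnesium acetate, and the third with magnesium plus ATP or AMP-PNP. The third matters because nucleotide is essential to some associations and disrupts others. Incubate with beads for one hour at 4°C and wash three times in the matching buffer.

For each condition, calculate repressor signal divided by recovered helicase signal, and select the buffer with the clearest enrichment over untagged worms. This check is necessary because the benefit of EDTA is documented for very few helicases. Chelation is unsuitable if the association depends on intact ribosomes or other metal-dependent structures.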